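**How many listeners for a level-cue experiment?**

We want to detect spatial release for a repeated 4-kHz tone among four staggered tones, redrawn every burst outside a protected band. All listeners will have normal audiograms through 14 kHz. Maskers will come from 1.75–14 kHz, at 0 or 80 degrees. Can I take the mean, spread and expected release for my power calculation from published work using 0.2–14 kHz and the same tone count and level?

**Best answer**

High-frequency hearing loss would be most people's first concern, and your audiograms cover it. What troubles me is borrowing statistics from a task where distractors are widely scattered for one where they cluster near the target. When people vary in their ability to hear a target as separate, taking that advantage away can alter the whole distribution of scores. Added confusability is probably responsible, though the mechanism isn't established.

With the broad range, many listeners are barely masked and a few are heavily masked. With yours, the good performers have the furthest to fall. You would therefore underestimate the mean, probably overestimate the spread, and power the study for a release that may not apply.

Expect a masker restricted to three octaves around the signal to raise thresholds by something like 20 dB despite the protected band, reaching about the level produced by on-frequency tones. Differences between listeners may roughly halve. These are planning figures from limited evidence. Nor does more masking guarantee more release: high-pass maskers may give little benefit from separation.

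So run a pilot with both ranges interleaved, adding 20 dB of staircase headroom and expressing each threshold relative to quiet. Calculate each person's co-located minus separated threshold within the narrow range. Base your sample size on the spread of those differences and the smallest release you would care about.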